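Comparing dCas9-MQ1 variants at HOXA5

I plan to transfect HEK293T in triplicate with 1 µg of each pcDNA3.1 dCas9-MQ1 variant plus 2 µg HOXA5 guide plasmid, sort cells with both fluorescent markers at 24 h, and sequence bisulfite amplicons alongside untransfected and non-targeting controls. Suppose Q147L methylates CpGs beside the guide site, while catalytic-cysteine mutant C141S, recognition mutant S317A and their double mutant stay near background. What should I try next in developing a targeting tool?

Take Q147L forward and test whether it can be programmed to other sites. Tile guides across HOXA5 and a few other unmethylated CpG islands, singly and pooled, to map the methylation window and see whether it can be widened. Then measure transcript levels and persistence over several days, and check specificity by reduced-representation or whole-genome bisulfite sequencing against your non-targeting and C141S controls.

Q147L is the clear lead because it methylates beside the guide within 24 hours, while the inactive mutants indicate that this requires functional MQ1 and is not simply a response to dCas9 binding. Its usefulness now depends on how general, selective and durable that methylation is.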